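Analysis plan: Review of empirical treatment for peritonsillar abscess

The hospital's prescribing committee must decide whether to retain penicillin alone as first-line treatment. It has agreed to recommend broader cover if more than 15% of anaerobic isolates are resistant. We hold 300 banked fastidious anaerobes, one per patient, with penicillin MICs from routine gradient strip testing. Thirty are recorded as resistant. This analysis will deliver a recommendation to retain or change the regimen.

Rationale. The recorded 10% cannot be compared directly with the threshold. Strips tend to yield low penicillin MICs in these organisms and may overlook around half of resistant isolates, while overlooking just over a third would reverse this decision. A confidence interval does not capture that error. Because its magnitude is weakly established and may vary among genera, we will measure it locally and apply no borrowed multiplier.

Verification. All 270 strip-susceptible isolates will undergo agar dilution, together with the 30 resistant ones. The susceptible group takes priority because only it can contain undetected resistance. If resources are short, we will sample that group randomly.

Laboratory procedure. Plates will contain Brucella agar, 5% sheep blood, hemin, vitamin K and doubling penicillin concentrations bracketing the breakpoint. Inocula will be about 100,000 CFU per spot, and reference strains will accompany every batch. Reading will follow 48 hours of anaerobic incubation, prolonged only when drug-free controls grow poorly. Both methods will share one breakpoint.

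Performance. Our targets are at least 90% of MICs within one doubling dilution, at least 90% matching categories, and at most 3% very major errors. The last is false-susceptible results divided by reference-resistant isolates. Counts will be weighted for any sampling, and discrepancies that merely straddle the breakpoint will be identified.

Estimate. Complete retesting gives the reference rate directly. Under sampling, we will use p + (1 − p)q, where p is the confirmed strip-resistant proportion and q is the proportion of retested strip-susceptible isolates that are resistant. If p remains 0.10, any q above about 0.056 crosses the threshold.

Decision. We will recommend broader cover if the verified rate exceeds 15% and retention otherwise, calling the advice provisional if its interval includes 15%. Without verification, we will tell the committee that the data cannot show resistance to be below its limit.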